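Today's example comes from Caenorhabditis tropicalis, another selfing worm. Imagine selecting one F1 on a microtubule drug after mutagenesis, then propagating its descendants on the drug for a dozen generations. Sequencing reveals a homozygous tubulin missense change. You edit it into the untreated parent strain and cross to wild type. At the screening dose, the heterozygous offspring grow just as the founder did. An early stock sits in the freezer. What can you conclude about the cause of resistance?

You can conclude that this allele confers dominant resistance and accounts for the founder. Go ahead and write it up.

When would that be premature? An F1 sometimes passes selection because it is heterozygous for two recessive loss-of-function mutations affecting the same machinery. If one is enough when homozygous, continued selection can fix it while a partner in an essential gene drops out. The descendants breed true and may be rescued by one gene, yet no longer show what saved their ancestor. Had your edited heterozygotes died, you would thaw that early stock, sequence it and examine its heterozygous calls.

But look at the animals you actually tested. They had a single copy of the change, in a background that never saw mutagen, and they matched the founder at the same dose. None of the founder's other induced mutations was there to help. There is nothing left for a missing partner to explain.

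So leave the vial in the freezer. Report the variant, the reconstruction and the heterozygote assay with its wild-type control, and move on to asking how the altered tubulin changes the drug response.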